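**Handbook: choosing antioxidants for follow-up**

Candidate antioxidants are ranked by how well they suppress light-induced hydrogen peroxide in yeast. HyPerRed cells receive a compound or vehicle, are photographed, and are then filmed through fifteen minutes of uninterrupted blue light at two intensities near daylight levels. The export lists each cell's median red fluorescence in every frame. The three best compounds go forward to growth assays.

Most people would first pick the compounds with the smallest fluorescence rise. However, even vehicle cells may never brighten. Bleaching can outpace oxidation, leaving roughly two steady minutes followed by a drop that is faster in stronger light, although peroxide is accumulating.

1. Film peroxide-insensitive C199S cells with identical treatments, intensities and timing. They reveal bleaching alone, whereas a curve fitted to the sensor would swallow signal.
2. Express each cell as a fraction of its pre-light fluorescence, because expression varies.
3. Calculate R = sensor fraction/mean C199S fraction for each time, intensity and treatment. This converts the sensor's smaller loss into a positive response, assuming both probes bleach alike.
4. Confirm that vehicle sensor cells fade less than their controls, testing uncorrected per-cell fractions, since ranking requires a response to suppress. Inspect the plateau too, because its duration is only loosely established.
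5. Within each intensity, rank compounds by how far they bring R from the vehicle value toward 1. Report relative suppression, because R gives no concentration.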